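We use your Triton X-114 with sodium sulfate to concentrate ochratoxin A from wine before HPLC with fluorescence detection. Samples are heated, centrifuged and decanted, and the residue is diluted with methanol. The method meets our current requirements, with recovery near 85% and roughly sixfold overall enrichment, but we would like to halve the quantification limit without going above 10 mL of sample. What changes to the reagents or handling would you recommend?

I would reduce the Triton X-114 and the methanol together. At 85% recovery, the gain must come from volume: sixfold enrichment from 10 mL implies about 1.4 mL of final extract, and you need about 0.7 mL.

1. Test your present Triton concentration alongside 75% and 50% of it, choosing the lowest that keeps recovery near 80% or better. Include a red wine, usually the hardest case.
2. Keep the pH around 2 to 3 so that ochratoxin A stays mostly neutral. Leave the sulfate unchanged initially, since more can make the phase float.
3. Centrifuge warm, chill briefly, decant and pipette off the remaining water. Prolonged chilling can crystallise sodium sulfate.
4. Make up to a fixed 0.7 mL with methanol, checking that the extract pipettes reliably.

If peak shape allows, doubling the injection volume may be quicker, although methanol-rich extracts can cause fronting. Also check your detector settings, typically 333 nm excitation and 460 nm emission in acidic eluent. An alkaline eluent with excitation near 380 nm gives stronger fluorescence, but needs a compatible column and redevelopment.

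If wine background sets your limit, concentrating will help little, and immunoaffinity cleanup is the better route. Confirm the new limit with matrix-matched calibration, blanks and about six replicate spikes at the target level.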